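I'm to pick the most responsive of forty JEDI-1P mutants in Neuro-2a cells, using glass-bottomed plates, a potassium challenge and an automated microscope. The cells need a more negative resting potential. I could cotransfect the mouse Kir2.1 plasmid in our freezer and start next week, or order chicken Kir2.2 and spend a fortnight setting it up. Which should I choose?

Either way, I'm crowding the molecules under test with a protein meant only to set the stage. Should it touch them, and some more than others, my ranking would partly measure that encounter.

In HEK293T cells, Kir2.1 diminishes ASAP-type responses under clamp, JEDI-1P's by 15–30%, and shifts midpoints positive. It probably binds the sensor, and needn't conduct. The loss changes with expression and with single mutations. I can only suspect the same in Neuro-2a, but I could end up rejecting my best mutant.

I'll order Kir2.2. Its interference with rEstus-NI is slight, though that doesn't guarantee my sensors. I'll titrate its DNA against measured resting potential, then clamp the parent and several mutants from −120 to +80 mV with and without it. Small losses, small shifts and an unchanged order will be my conditions for screening all forty.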